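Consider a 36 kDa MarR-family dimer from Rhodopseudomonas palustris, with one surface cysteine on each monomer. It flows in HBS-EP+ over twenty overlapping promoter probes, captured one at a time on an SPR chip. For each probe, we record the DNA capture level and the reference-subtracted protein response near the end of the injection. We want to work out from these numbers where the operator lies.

Collect the responses with fresh 1 mM DTT in the running buffer and every protein dilution, pre-reducing any stock that may have oxidized. The reason follows from how the signal arises.

One dimer on every probe gives Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. At concentration C, the occupied fraction is C/(C + KD). If each bound particle contains n dimers, then approximately:

%Rmax = 100 × response/Rmax = 100 × n × C/(C + KD).

Response therefore reads directly as occupancy only when n is one. But one cysteine per monomer gives each dimer two possible links, so n need not stop at two. Large particles on ordinary DNA could then give high signals everywhere. Dilution, salt and competitor alter occupancy without cutting the links, whereas reduction returns n toward one.

With DTT present, screen at 10, 100 and 1,000 nM, then truncate and align probes that outperform unrelated DNA.

This model is inferred from little evidence. Test it by looking on a nonreducing gel for larger species that disappear from DTT-treated samples.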